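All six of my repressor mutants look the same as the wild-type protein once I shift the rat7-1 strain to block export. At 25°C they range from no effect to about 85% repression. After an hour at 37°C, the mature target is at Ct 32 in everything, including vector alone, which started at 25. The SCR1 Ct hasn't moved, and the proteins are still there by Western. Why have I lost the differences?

You've most likely hit a floor. Vector alone has dropped seven cycles, roughly 130-fold, so the shift removes over 99% of the target without any repressor. Stable SCR1 and protein argue against general RNA loss or repressor instability. I'd consider these causes:

1. The export block is depleting the target, as cytoplasmic mRNA decays and the nuclear exosome degrades retained transcripts. Try rat7-1 rrp6Δ, which lacks a nuclear exosome nuclease. Rescue varies with strain and transcript, so check that the deletion raises the target in shifted vector cells and that wild-type repressor lowers it again.
2. Ct 32 is assay background, which would hide any remaining differences. Check no-RT and no-template controls and a dilution series. Your 85% repression needs nearly three more cycles of reliable range, so use DNase, an exon-junction assay if applicable, and more input.
3. Heat itself is shutting off transcription, especially if this is a ribosomal protein gene. Shift an isogenic RAT7 strain alongside, and if its target also collapses, use Mex67 anchor-away at constant temperature, though retained RNA may still need stabilising.

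Run the qPCR controls on your existing RNA first. Then sample vector and wild-type repressor in RAT7 and rat7-1, each with and without RRP6, at 0, 5, 10, 20, 30 and 60 minutes, adding prewarmed medium for a fast shift. Retest the mutants where oligo(dT) FISH shows retention and old mRNA has largely cleared, but vector is still around Ct 28 or lower. Although rat7-1 blocks export within minutes, very early samples mostly reflect repression before the shift.

If there's no such window, measure newly made RNA with a short 4-thiouracil pulse. For now, these data can't tell you whether repression requires export.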